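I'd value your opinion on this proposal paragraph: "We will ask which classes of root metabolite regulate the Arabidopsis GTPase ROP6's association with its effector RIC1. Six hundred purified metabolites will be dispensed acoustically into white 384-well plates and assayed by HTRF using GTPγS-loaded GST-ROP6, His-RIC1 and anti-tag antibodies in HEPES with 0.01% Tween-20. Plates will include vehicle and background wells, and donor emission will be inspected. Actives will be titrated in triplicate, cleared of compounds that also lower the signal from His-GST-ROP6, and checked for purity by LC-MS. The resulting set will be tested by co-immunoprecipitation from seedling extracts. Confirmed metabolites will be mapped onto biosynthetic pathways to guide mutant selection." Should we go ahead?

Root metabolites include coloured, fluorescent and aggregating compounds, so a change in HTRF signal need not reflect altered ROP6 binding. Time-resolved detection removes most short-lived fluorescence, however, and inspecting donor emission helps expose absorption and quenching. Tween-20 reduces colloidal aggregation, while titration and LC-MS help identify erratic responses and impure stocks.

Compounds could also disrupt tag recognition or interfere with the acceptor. His-GST-ROP6 should catch these, but a rejection filter must also spare the compounds being sought. Is that established here? A metabolite that blocks RIC1 by binding ROP6 will probably bind the control protein too. The proposal assumes that such binding is silent, which is plausible for covalently joined tags but untested.

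Deduction goes no further. Experimental results indicate that true binders can reduce the dual-tagged target's signal without affecting the tags alone, although the evidence is sparse and the reason unknown. The filter therefore risks deleting ROP6-binding classes before co-immunoprecipitation, skewing both the pathway map and the choice of mutants.

The screen should proceed with a different rejection rule. Titrate actives against His-tagged GST, matched to His-GST-ROP6 in concentration, antibodies and buffer, and discard only those that inhibit this tag-only control at doses similar to the primary assay. Carry the rest into co-immunoprecipitation. Where a compound lowers His-GST-ROP6 but spares His-GST, also measure binding to GST-free ROP6 by thermophoresis or SPR, since that pattern suggests a target binder without proving it.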